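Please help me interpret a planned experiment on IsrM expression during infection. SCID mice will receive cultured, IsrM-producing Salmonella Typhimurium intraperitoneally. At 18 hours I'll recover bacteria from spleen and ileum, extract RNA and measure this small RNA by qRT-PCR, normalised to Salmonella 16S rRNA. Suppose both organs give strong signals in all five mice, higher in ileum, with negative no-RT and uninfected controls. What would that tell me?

Because the inoculum already makes IsrM, the first thing to consider is whether you could be detecting RNA left over from the culture. That would require the transcript to survive 18 hours and remain abundant as the bacteria divided. Bacterial small RNAs generally turn over within minutes to an hour or so, and even a one-hour half-life would leave only a few millionths of the starting material. Carryover is therefore no realistic explanation for strong signals.

The negative no-RT reactions exclude meaningful amplification of genomic DNA, and the uninfected controls show that mouse tissue and resident gut bacteria are not supplying the signal. Normalising to Salmonella 16S accounts for the different amounts of bacterial RNA recovered, so the ileal excess does not simply reflect more bacteria there. Agreement across all five animals makes the pattern convincing.

You could conclude that Salmonella transcribes IsrM during infection of SCID mice, in both spleen and ileum, and that at 18 hours it is more abundant relative to 16S rRNA in the ileal bacteria.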